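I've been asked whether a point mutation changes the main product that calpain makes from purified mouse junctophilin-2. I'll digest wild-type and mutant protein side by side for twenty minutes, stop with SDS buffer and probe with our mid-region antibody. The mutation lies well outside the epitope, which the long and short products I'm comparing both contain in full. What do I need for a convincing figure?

Ordinarily I'd call the darkest fragment the main product, but that equates signal with molecules. A mid-region antibody can show intact junctophilin-2 and its largest fragment strongly while giving feeble bands for shorter pieces that are obvious by Coomassie. I suspect it simply binds those pieces less well. Shortening the exposure won't repair the proportions.

The figure therefore needs a stained gel. For each protein I'll run three dilutions of a partial digest for Coomassie and the same three for blotting, and have the bands identified by mass spectrometry. Each stain intensity gets divided by that form's sequence mass. If the resulting fragment-to-intact ratios match the blot's, I can read the blot directly.

If not, I'll calculate blot signal per relative mole for each form and divide my experimental bands by those values. I can't count on that correction transferring, so it gets tested on another digest. A barely visible short product means trying a different antibody.

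For now, I'll compare each blot band only with its counterpart in the other digest and name the main product from the mass-corrected stain.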